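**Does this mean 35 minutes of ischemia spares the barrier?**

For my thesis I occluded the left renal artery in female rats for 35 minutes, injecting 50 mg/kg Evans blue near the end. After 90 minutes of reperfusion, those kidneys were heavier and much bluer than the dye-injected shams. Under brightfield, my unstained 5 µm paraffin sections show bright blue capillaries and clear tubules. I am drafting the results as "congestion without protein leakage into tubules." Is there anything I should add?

That sentence could declare the barrier intact in kidneys where albumin has flooded the tubules. Leaked Evans blue can go unseen in thin paraffin sections, so clear tubules are expected either way. Your blue capillaries show where blood entered after injection, and the heavy blue organs are consistent with leak.

Before writing, immunostain the next section for albumin. Following retrieval and peroxidase blocking, try rabbit monoclonal primary at 1:1000 in 10% goat serum overnight at 4 °C. Detect with 1:400 peroxidase secondary for 50 minutes and DAB for five, then counterstain for one minute in hematoxylin. Shams should stain lightly, in vessels and small droplets only. Rule out hemoglobin signal with no-primary and DAB-only controls on clamped kidneys.

Report, zone by zone, the percentage of tubules with luminal or diffuse cytoplasmic brown, omitting vessel contents and reabsorption droplets.

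This warning rests on sparse, qualitative evidence, so match up your own fields. If the clear tubules stain brown on the neighboring slide, the dye missed the leak.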